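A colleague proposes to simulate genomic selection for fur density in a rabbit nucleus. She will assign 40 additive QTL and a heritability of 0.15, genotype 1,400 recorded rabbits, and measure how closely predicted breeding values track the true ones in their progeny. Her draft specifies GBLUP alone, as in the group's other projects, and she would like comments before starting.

The draft should also include a tuned random forest. In pig-like simulations, forests beat GBLUP on additive traits with about 50 QTL, particularly with small reference sets and low heritability, and her rabbit design is close enough to warrant the comparison. Additivity is no reason to omit it.

She should choose forest settings on a separate replicate, run both models on identical remaining replicates, and calculate the paired difference in progeny accuracy with its standard error. If the forest's gain exceeds sampling error, she should adopt it. Otherwise she should retain GBLUP.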